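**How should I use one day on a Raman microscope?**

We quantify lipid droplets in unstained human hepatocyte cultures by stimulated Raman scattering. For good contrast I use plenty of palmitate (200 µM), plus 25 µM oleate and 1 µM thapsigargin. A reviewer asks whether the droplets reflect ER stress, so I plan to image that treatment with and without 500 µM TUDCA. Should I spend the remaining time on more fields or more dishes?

Spend it on dishes with less palmitate. At your present concentration TUDCA can leave droplets essentially unchanged even though it reduces them at 0–50 µM. That happens in the cells, so neither Raman optics nor extra fields will recover the effect.

Make a grid whose rows are 0, 50, 100 and 200 µM palmitate, all with your usual oleate. The columns are fat alone (F), fat plus thapsigargin (S), that mixture after TUDCA pretreatment (R), and fat plus TUDCA. Include carrier and each drug by itself too.

For each row, quantify lipid per cell and work out (S − F)/S. This is the portion you owe to thapsigargin, and it may be under half in your richest medium. Then report (S − R)/(S − F) as rescue, concentrating on the leanest row in which S is well above F.

The cutoff is not established across cell sources, so pilot the grid and replicate the informative row. Your reviewer will also want steady cell counts and evidence that TUDCA reduced CHOP and spliced XBP1 about 4 hours in.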